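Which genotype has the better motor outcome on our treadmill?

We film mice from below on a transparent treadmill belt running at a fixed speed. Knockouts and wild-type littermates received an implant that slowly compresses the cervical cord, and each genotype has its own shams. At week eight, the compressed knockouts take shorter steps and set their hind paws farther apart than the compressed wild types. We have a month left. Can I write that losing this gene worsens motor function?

Best answer: Paw placement reflects what hurts as well as what is weak, on a belt just as on a walkway. A knockout that preserves movement but heightens pain can produce short, wide, guarded steps, so your ranking could be backwards.

Start von Frey and tail flick tests now in all four groups, and repeat them fortnightly with filming. Next time, include a baseline.

Base the motor claim on two endpoint tests. Swimming takes weight off the paws, so film it at 25–30°C and divide distance by time for continuous swims clear of the walls. For rotarod, give five days of slow training, 30 minutes daily, then average three trials at 3.5 to 35 rpm, capped at 500 seconds. Don't start earlier, since training might act as rehabilitation. Compare each genotype with its own shams.

If the knockouts are more sensitive yet perform better, suspect guarding. If they do worse on both tasks, your sentence is supported. Evidence for the guarding explanation is limited, so check by refilming under a non-sedating analgesic.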